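A pharmacologist would naturally assume that more receptor gives a larger drug response. But the receptor P2Y1 is sometimes active unprompted, and abundant copies recruit their partner, arrestin, before any drug arrives. The response vanishes into the baseline until receptor alone is reduced. Oversupply can make a conditional signal unconditional.

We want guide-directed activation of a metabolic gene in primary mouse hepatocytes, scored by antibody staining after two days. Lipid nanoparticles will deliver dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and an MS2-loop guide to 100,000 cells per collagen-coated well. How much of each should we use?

This signal should also await a cue, and too much of one component may produce it regardless. MPH corresponds to the receptor, and the guide to the drug, though the mechanism here is unproven. Excess MPH can activate T cell promoters without targeting. Hepatocytes may behave similarly, exaggerating the guide's potency, so check as follows.

1. Start with 80 ng dCas9-VP64, 0.6 ng MPH and 100 ng guide, in separate particles.
2. Vary only MPH, from 100 to 0.1 ng, and include zero.
3. Test targeting and scrambled MS2-loop guides at every dose.
4. Take the smallest dose giving nearly the best separation, with scrambled staining close to untreated.
5. Co-encapsulate at that ratio, adjust the total dose, and recheck the scrambled control.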